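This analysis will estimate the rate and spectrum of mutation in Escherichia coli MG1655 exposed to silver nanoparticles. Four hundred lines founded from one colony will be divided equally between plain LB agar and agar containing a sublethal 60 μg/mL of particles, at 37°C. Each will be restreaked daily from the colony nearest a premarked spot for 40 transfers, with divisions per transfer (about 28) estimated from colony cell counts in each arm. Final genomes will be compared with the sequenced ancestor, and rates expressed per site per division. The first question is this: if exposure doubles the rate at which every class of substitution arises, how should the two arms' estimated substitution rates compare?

The exposed arm should show about twice the control substitution rate per site per division, with the same proportions of each substitution class.

Each line will undergo about 1,120 divisions. At a rough baseline of 2 × 10⁻¹⁰ substitutions per site per division across 4.6 million sites, that gives about one substitution per control line. We therefore expect roughly 200 in the control arm and 400 in the exposed arm. Counting error would put an approximate 95% interval of 1.7 to 2.4 around a ratio of two, so a doubling will be clear, although rare classes will be individually noisy.

Selection by silver could in principle distort recovery of mutations, but daily single-cell bottlenecks and picking by position leave little room for it except with mutations of large effect, which should be a small share of the total. Any reduction in colony growth is accounted for by estimating divisions separately in each arm. A ratio near two with an unchanged spectrum will be read as a general doubling of the substitution rate.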